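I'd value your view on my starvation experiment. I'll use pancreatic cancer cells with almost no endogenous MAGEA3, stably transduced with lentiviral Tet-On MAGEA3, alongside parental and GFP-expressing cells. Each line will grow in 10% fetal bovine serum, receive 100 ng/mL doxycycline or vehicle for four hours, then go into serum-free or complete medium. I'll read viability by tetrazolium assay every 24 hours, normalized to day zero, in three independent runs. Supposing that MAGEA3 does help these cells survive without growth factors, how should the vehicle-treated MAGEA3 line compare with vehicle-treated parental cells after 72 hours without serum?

On paper, no doxycycline means no MAGEA3, so the two should decline together. But is that line really off? Tet-On promoters commonly have some basal activity, particularly at certain lentiviral integration sites, and ordinary fetal bovine serum can contain tetracyclines that induce expression before starvation starts. A little leak would hardly matter against plenty of endogenous protein, but your parental cells have almost none. Even modest expression could therefore be a real gain of function, with 72 hours for a survival difference to accumulate. Normalizing to day zero won't remove that.

I'd blot for MAGEA3 in parental, vehicle-treated and induced cells at zero and 72 hours, use tetracycline-free serum, and use the GFP line to check for effects of transduction itself.

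If MAGEA3 is protective, I'd expect the vehicle-treated line to retain somewhat more viability than parental cells, possibly approaching the induced cells if little protein is needed. The size of that gap depends on the leak, so treat this line as MAGEA3-negative only if the blot supports it.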